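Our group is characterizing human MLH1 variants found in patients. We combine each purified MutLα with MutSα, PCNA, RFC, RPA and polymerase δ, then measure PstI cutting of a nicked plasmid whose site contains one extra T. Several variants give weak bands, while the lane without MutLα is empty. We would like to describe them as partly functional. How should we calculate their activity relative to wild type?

First establish that those bands require synthesis. PstI can cut the strand without the extra T even when nothing has been repaired. A MutLα nick close by on the other strand completes the break. Your empty lane lacks that nick, so it cannot reveal this contribution.

Give wild type and every variant its own tube with only polymerase withheld, since their nicking activities may differ. MutSα and everything else must stay. After linearization and PstI digestion, express fragment intensity as a percentage of fragments plus full-length DNA. Subtract each matched background, then divide the variant's difference by the wild-type difference. Publish the raw percentages too, as the correction is approximate. The artifact emerged in manganese-stimulated reactions and could be smaller in yours. Check that any background disappears with endonuclease-dead MutLα.

Do not subtract a lane lacking MutSα, where polymerase δ may displace strands more freely. Test mispair dependence with the human counterpart of the binding-defective yeast Msh2-Msh6(F337A). Human MutSα does not necessarily suppress displacement, so compare mutant and omission directly. More displacement upon omission indicates suppression.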